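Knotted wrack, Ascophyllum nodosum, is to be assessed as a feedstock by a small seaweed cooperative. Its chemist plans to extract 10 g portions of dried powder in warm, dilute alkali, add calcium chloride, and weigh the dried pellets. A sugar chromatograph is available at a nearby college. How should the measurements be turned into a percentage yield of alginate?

Start from what reaches the balance:

Pellet mass = alginate + other polymers + minerals + dried extract.

Recovered alginate, however, is the pellet's share plus whatever can be collected from the liquid. Weight equals yield only when the extra terms are small.

In ethanol-pretreated sugar kelp extracted with 0.01 M acid or alkali, mannuronic acid measures a twentieth of the pellet at most, roughly speaking, and fucose exceeds it. Some alginate also escapes precipitation. The favoured reading is that the weight runs high, with little alginate extracted and fucoidan settling with the calcium. Salts and retained liquid might contribute mass, while hydrolysis losses and uncounted guluronic acid might make real alginate look scarce. For wrack, this is something to anticipate and test.

1. Mix extract 1:1 with 2% w/v CaCl₂ in triplicate, leave overnight at 4 °C and centrifuge.
2. Wash half of each pellet, then measure dry mass and ash for both halves.
3. Sample the supernatants, add four volumes of ethanol, and dry and weigh that precipitate.
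4. Hydrolyse the samples beside a known alginate. For solids, adapt 3 mL of 72% w/w sulfuric acid per 0.3 g for an hour at 30 °C, followed by an hour at 121 °C after dilution to 4%.
5. Neutralise, then measure fucose and mannuronic and guluronic acids by anion-exchange chromatography with pulsed amperometric detection.

Divide the measured uronic acid fractions by the recovery from the known alginate and sum them to get U. Each acid loses water on joining a polymer, which gives the factor 0.907. For a whole precipitate of dry mass m grams:

Yield (%) = 100 × m × U × 0.907 ÷ 10.

Adopt weighing if the washed wrack pellet is nearly all calcium alginate and little remains dissolved. If either condition fails, start by trying this formula, summed over the calcium and ethanol precipitates.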